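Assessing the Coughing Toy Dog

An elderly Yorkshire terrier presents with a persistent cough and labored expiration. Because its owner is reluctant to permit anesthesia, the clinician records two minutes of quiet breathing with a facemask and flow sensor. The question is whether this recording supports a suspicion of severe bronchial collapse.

Severe collapse can produce a brief rush of air followed by a prolonged, faint outflow. Because this tail carries little volume, the flow-volume loop may appear unscooped.

Plot flow and remaining volume, V(t), against time instead. Over an expiration lasting Te, calculate 100 × ∫V(t)dt / (tidal volume × Te). Constant flow yields 50%, and early emptying lowers the value. A median of 31% or less across five to ten steady breaths is suspicious once leaks and pauses are excluded. This limit still requires validation against blinded bronchoscopy, and higher values do not exclude disease.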